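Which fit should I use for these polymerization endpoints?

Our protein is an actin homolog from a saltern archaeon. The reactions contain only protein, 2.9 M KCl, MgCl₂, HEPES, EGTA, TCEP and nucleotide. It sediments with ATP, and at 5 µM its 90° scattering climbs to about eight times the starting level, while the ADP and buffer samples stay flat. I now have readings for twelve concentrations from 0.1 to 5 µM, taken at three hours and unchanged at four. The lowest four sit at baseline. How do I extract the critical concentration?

Use the ordinary breakpoint fit on the readings you already have.

Some care is warranted with this family, because a haloarchaeal actin can sediment in molar KCl and still give no detectable scattering. In that situation, a crowding agent such as PEG 8000 at about 17.6% can bring out a signal. Your protein, however, gives a large ATP-dependent rise in plain salt buffer. Adding PEG would solve nothing, and it could shift the critical concentration or bring KCl out of solution.

Subtract the buffer blank from each endpoint and fit I = b + m·max(0, C − Cc). Here I is the corrected intensity, C is total protein, b is the baseline, m is the slope of the rising portion, and Cc is the critical concentration. Keep all twelve points, since the lowest four anchor the baseline. Your unchanged four-hour readings support treating the endpoints as a plateau.

Report the fitted value and its uncertainty as an apparent critical concentration, together with the salt, nucleotide and temperature.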